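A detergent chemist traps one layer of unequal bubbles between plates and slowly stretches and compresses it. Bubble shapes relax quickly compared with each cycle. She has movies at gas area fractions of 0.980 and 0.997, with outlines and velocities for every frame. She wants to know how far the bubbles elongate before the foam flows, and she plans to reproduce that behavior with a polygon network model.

The bubbles are crowded, confined and unequal in size, whereas the classical rule for neighbor exchange describes an ideal, ordered array.

**1. When should she expect a contact to disappear?**

She must measure it. Classically, liquid junctions touch at center separation ℓ = α√((1−φ)/ρ), with α ≈ 2.0, gas fraction φ and bubbles per area ρ. In confined emulsions, however, even non-adhesive contacts can collapse with about one junction width of flat film left. Ignoring this can halve the cutoff and delay simulated yielding. That knowledge rests on one emulsion system, so for foam, one width is only a first guess. She should track flat length, junction width and center separation through many exchanges, identify where rapid collapse starts, and test that threshold by varying both frame rate and shear rate.

**2. How does she extract the elongation at yield?**

She measures φ at the bubbles' midplane in each movie and joins their centers into triangles. Each triangle receives an elongation tensor Q, directed along its long axis with magnitude ln(aspect ratio)/2, and these are averaged by area. The reversible fraction is f = (dQxx/dt)/Vxx, with Vxx the pure shear rate and the derivative taken along the flow. Both quantities are averaged over time before division. Using q = sign(Vxx)Qxx, she fits f = 1 − 0.5 exp[(q−Q*)/λ] for yield elongation Q* and width λ. She then verifies that integrating dQxx/dt = fVxx returns the observed shapes.

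**3. How does she set up the model, and for which foam?**

She runs quasistatic vertex simulations over several cutoffs, matching polydispersity and strain amplitude, and selects the α that reproduces Q*(φ). Because this value is model dependent, she compares it with the filmed threshold. Reliability requires ℓ√ρ below about 0.3. If α is near 4, that quantity is 0.22 for the drier foam and 0.57 for the wetter one, which she must therefore characterize by imaging.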